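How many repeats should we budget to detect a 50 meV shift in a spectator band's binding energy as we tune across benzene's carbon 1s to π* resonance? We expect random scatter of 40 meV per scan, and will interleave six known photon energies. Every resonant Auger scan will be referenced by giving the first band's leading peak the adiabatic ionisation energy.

Before counting repeats, consider that the variable you are scanning may also alter your reference. Averaging cannot remove an error that returns whenever the setting does. Tuning through a resonance changes the nuclear motion before decay, and with it the vibrational peaks that stand out.

Benzene's equivalent carbons also allow core excitation to break symmetry and activate further modes. I can't say that your origin will disappear, but if an excited level takes over as the leading peak, binding energies could read low by 100 meV or more. Repeats would make that false shift look highly significant.

So spend the first scans finding the valence band whose envelope varies least. Compare the isolated one-hole bands at all six energies with a calibrated direct spectrum of equal resolution. Retain the origin only if it is unmistakable throughout. Otherwise anchor on the most stable band's peak, at its direct binding energy, or on a calibrant gas if none is stable. Sixteen scans per energy would then give a standard error of about 14 meV on a difference, which suffices only if residual changes in the reference are also well below 50 meV.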